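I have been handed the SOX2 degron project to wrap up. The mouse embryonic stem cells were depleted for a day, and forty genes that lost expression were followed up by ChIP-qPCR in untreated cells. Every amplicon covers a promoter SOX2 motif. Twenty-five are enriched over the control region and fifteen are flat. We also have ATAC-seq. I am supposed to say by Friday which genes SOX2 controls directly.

ChIP reports a bound site only if the protein crosslinks there and the antibody retrieves the fragment. Reading it out by qPCR changes none of that, so my fifteen flat genes, each with a motif and a response, stay "possibly direct, binding unconfirmed." The other twenty-five are likely direct.

I will first look up the fifteen in good independent ChIP data from similar cells. That may rescue many, though a second blank would not exclude binding.

Next I need the ATAC-seq. SOX2 sites that conventional ChIP misses lie mainly in closed chromatin, so I trust negatives there least. Whether such sites regulate anything is largely untested. I can gauge our own assay by running independently established sites from both open and closed regions.

Settling the remainder takes a test free of crosslinking and antibodies. Where the motif has adjacent pyrimidines, I can compare UV dimer formation in cells and naked DNA by capture CPD-seq, then see whether depletion erases the difference. That would show occupancy. To show regulation, I would mutate the motif.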